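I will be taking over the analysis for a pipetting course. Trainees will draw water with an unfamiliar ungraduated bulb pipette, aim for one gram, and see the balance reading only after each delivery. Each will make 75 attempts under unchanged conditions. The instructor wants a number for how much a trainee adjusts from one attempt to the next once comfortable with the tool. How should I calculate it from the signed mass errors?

The usual approach is to regress e[t+1] − e[t] on the error e[t] over every attempt and take minus the slope, but any opening run of shrinking, same-signed errors pulls that number down. A trainee who began with large overfills could look unresponsive.

Lower early rates are known in people learning cursor gains, probably because they are learning the mapping. For pipetting I should treat this as a risk and plot each series first.

Where errors decline and then settle, I will calculate a robust mean and 95% confidence interval for the last 10 attempts. I will add earlier attempts singly until all are included, choose the span with the narrowest interval, and run the regression inside it. Support for this rule comes from simulation, so I will cross-check it against the last 30 attempts. Disagreement, or drift as hands tire, would make me try gathering more attempts first.

Uncorrected random scatter gives about one, so I will also refit many shuffles of the late errors. I will give the instructor the settled rate alongside that range, and make no claim of correction for values inside it.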